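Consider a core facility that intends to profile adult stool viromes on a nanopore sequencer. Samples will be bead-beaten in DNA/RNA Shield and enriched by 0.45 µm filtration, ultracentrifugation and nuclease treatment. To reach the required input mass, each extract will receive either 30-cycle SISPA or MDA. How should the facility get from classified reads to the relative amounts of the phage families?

Measure a phage ratio by qPCR before and after amplification, and only then interpret the reads. The need arises upstream of any sequencer.

Let an extract contain M Microviridae genomes and D dsDNA phage genomes, amplified by factors a and b. Then:

R(before) = M/D

R(after) = (a/b) × (M/D)

Reads reflect only the second quantity. Both SISPA and MDA can produce about 90% Microviridae reads, though the donor base is tiny and outcomes vary among labs, which makes local measurement necessary. Such agreement could mean that M/D is large or that a/b is large for both methods. Division isolates the amplification term:

a/b = R(after)/R(before)

Estimate it on a few extracts split between the methods. Choose one resident phage of each type and average several short amplicons per genome, because SISPA copies unevenly. Making ssDNA double-stranded can itself contribute up to twofold.

If neither method shows a clear excess, investigate enrichment or the donors. If MDA alone does, prefer SISPA for sequencing. If one or both do, quantify from unamplified material.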